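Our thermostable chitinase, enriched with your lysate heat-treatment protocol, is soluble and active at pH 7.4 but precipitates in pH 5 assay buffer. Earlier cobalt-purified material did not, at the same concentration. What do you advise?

I'd go back to cobalt purification from unheated lysate, since that material already works for you. Elute at pH 7.4, desalt into the buffer you used before, and acidify only when assembling reactions, checking the final pH.

An enzyme can stay soluble through heating at neutral pH and still largely precipitate in acid. The cause is uncertain. Leftover E. coli proteins and nucleic acids may aggregate near pH 5 and take the enzyme with them, or heat may subtly damage it, in which case putting heated material over cobalt may not help.

To see whether this batch is usable, dilute a little into assay buffer without substrate at the working concentration, confirm the pH, hold it at assay temperature for the length of an assay and spin hard. Run equivalent amounts of starting material, supernatant and pellet on a gel, and compare activity before and after under the same conditions.

- If the chitinase stays in the supernatant, use the precipitation as a purification step. Test a portion at stock concentration, then dialyse the batch into 50 mM acetate, 100 mM NaCl, pH 5, warm it to assay temperature and spin at 15,000 g or more for 20 minutes. Remeasure the protein concentration afterwards. This should be fine for screening, but use cobalt-purified enzyme for kinetics or specific activity.
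- If the chitinase is in the pellet, your assays will understate its activity. You may rescue it over cobalt at pH 7.4, but repeat the test afterwards. An A260/A280 ratio well above 1 points to nucleic acid, so if you need to keep the heat step, treat the lysate with a nuclease such as Benzonase and 2 mM MgCl2 before heating, then dialyse. Trying 150 to 300 mM NaCl in the assay is also worthwhile, as salt weakens complexes with nucleic acid.
- If cleaned-up enzyme still precipitates, compare the two storage buffers for salt and glycerol. Heating 10 °C lower may help, but skipping that step is safer.

Do any clarification before adding chitin, because the enzyme can bind insoluble substrate and be lost in the spin. Keep the remaining stock at pH 7.4 until the small test has worked.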